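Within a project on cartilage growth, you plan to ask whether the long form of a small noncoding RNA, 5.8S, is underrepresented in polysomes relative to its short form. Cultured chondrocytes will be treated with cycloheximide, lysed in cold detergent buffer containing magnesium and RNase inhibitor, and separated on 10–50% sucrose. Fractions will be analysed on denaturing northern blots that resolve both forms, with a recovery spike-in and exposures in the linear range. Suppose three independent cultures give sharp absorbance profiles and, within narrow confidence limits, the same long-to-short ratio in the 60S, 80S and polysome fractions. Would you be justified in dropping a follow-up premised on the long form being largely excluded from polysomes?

The northern blot counts long and short 5.8S molecules at each depth in the gradient. Each large subunit carries one copy, so the ratio describes the subunits sedimenting there, whether or not they are translating. If the long form were largely excluded, its share should fall steeply between the 60S and polysome fractions. The question is whether anything could flatten such a fall.

Inactive subunits might reach the heavy fractions as aggregates or by smearing from the 80S peak. To erase a large depletion, however, they would have to supply much of the 5.8S in those fractions. Absorbance at this depth comes mainly from ribosomal RNA, so that much stray material would blur or bury the polysome peaks, and the profiles are sharp. Nuclear precursor particles are too scarce relative to mature ribosomes to fill the gap. A puromycin or EDTA release control would therefore be unlikely to alter the decision.

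The forms might instead become mixed after lysis. But 5.8S is extensively base-paired to 28S and does not move between subunits, while cold, magnesium and cycloheximide hold elongating ribosomes on their messages. Degradation could shift polysomes into the 80S peak, but it would not put the long form into the surviving polysomes, and the inhibitor and intact profiles argue against it anyway.

Finally, the blot could make different ratios look alike if the bands overlapped or saturated. Here they are resolved and within the linear range. Losses during extraction should affect two nearly identical RNAs alike and cancel within each lane, with the spike-in covering recovery between fractions. Narrow limits across three independent cultures leave no room for a large effect hidden by noise.

A preference for a few particular messages remains possible, but that is a different hypothesis. There is very little risk that wholesale exclusion has been missed in these chondrocytes, and dropping the follow-up is justified.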